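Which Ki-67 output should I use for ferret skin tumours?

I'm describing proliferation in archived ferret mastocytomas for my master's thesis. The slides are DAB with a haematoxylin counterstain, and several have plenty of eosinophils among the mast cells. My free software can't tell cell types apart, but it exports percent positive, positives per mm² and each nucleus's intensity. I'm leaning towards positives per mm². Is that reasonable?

Zoom in on those eosinophils before choosing. In canine mast cell tumours, granulocytes often show a weak, nonspecific brown. Software counts them, which inflates positives per mm² and can also raise the percentage when tumour proliferation is low.

If yours look like that, report **strongly positive nuclei divided by tumour area in mm²**. Take the mean DAB from the middle of each nucleus, and try a cutoff below 70 on a 0–255 scale where 0 is darkest (optical density above roughly 0.56). Then comes the important bit: alter it on your most inflamed slides until identifiable granulocytes drop out and well-labelled mast cell nuclei survive. Check the overlays against some manual counts.

Keep the weaker counts and percent positive too, as you will sacrifice some real labelling. Where inflammatory cells exceed 10% of tumour cells, mark the score as unreliable and see whether your conclusions hold without those cases.

This is not proven to isolate tumour cells even in dogs, and KIT/Ki-67 double staining would test it in ferrets. If your eosinophils are unstained, they just dilute the percentage, and the stricter cutoff adds little.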